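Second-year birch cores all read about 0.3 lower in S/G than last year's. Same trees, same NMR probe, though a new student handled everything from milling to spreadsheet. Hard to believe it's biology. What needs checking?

Check the data processing first. A uniform shift with a new operator most likely comes from different integration limits, baseline correction or arithmetic. The quickest test is to have the student process three of last year's raw datasets without seeing the old answers. If those drop by 0.3, the problem is in the analysis.

If they don't, rerun two or three of last year's retained powders with this year's settings. Low values point to acquisition, while unchanged values point to preparation or the cores themselves.

These are the causes I'd look for, likeliest first.

1. The processing or spreadsheet changed. Compare referencing, phasing, baselines, integration windows and any fitting constraints, then the cell formulas. For HSQC, check whether the oxidised syringyl signal was left out. For CP/MAS, check how the 153 and 148 ppm signals were divided. Subtracting a softwood spectrum can read lower than constrained peak fitting, probably by removing real syringyl signal. That may not hold everywhere, so try both on one spectrum if the method changed. Reprocess both years with one template.
2. The extraction or milling changed. Leftover phenolic extractives or bark can add apparent guaiacyl signal, and milling affects which lignin is visible in a gel. Have the student walk you through what they did, then re-extract a few samples and mill spare wood by the old protocol.
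3. The acquisition settings changed. Compare the saved parameter files, particularly pulse program, recycle delay and pulse calibration, plus contact time and spinning rate for solids. Restore the old method and recalibrate on a standard.
4. Different wood went into the mill. Whole cores and outer rings need not agree, and coring near last year's holes can pick up discoloured wound wood, which birch forms readily. Compare matching rings of sound wood, well away from the old holes.

If nothing turns up, send both years' material from three or four trees for pyrolysis or thioacidolysis in one blind batch. A difference that survives that, with matched preparation, is probably in the wood.

From now on, carry a portion of one well-mixed birch reference through every batch, from milling onwards.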